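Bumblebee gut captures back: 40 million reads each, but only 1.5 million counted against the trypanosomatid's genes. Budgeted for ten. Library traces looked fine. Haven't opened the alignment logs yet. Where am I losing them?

My first bet is that most reads are bee RNA or either organism's rRNA carried through capture, especially if infections were light or the libraries came from total RNA. Traces wouldn't show either. Carryover varies between systems, so open the alignment logs and counting summary, then run a million reads through SortMeRNA and against a combined bee and parasite reference, keeping multimappers.

If rRNA dominates, often appearing as multimappers, remake the libraries with poly(A) selection before capture, since coding baits alone may not exclude it. Budget on about half of parasite reads being countable, versus a quarter from total RNA, and check that on a light infection first.

If bee mRNA dominates, compare the parasite fraction with qPCR load. A close relationship suggests scarce target, so pool by load and use just the hindgut next time. Poor enrichment even in heavy infections points to wash temperature or blockers. A second capture can often rescue existing libraries.

If reads map to the parasite outside its rRNA loci but go uncounted, the fix is usually free. Check strandedness (dUTP libraries need -s 2 in featureCounts), chromosome names and feature type. Trypanosomatid annotations often lack UTRs, and tandem gene arrays produce discarded multimappers, so extend the gene models or use Salmon.

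If reads map to neither genome, check adapter trimming and BLAST a few dozen for gut bacteria, viruses or a different trypanosomatid.

Check duplication before buying more sequence, since reaching ten million at this rate takes about 270 million reads each. Meanwhile, 1.5 million across roughly 8,000 to 10,000 genes supports a first analysis of the better expressed ones, provided they aren't mostly duplicates.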